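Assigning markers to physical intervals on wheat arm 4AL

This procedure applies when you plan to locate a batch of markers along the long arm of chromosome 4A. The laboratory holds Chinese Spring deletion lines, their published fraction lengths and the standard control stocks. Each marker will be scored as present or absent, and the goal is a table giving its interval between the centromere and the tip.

Before calling any marker proximal to a breakpoint, require it in that line and in every line broken more distally. Presence in one line falls short because 4AL-13, nominally broken at 0.59, retains sequence from near the tip. Read alone, it puts some distal markers far too close to the centromere. Replicates repeat the error, since the sequence really is there.

1. Assay the whole deletion series side by side. Include euploid DNA, a nulli-tetrasomic lacking 4A and arm-specific stocks, which show that the assay works and that its signal comes from 4AL.

2. Tabulate many markers against all the lines, and arrange the breakpoints to fit the patterns. True terminal deletions are nested, so whatever survives a larger deletion must survive every smaller one.

3. Treat published fraction lengths as provisional when making that arrangement. On this arm, lines with identical values differ in marker content, and several distal breakpoints are listed out of order.

4. Read each marker across the ordered panel. Accept a proximal call when presence continues unbroken through all the less deleted lines, as nesting requires.

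5. Where one line retains markers that less deleted lines lack, try reordering first, because a wrong order also produces conflicts. If no order works, suspect a retained fragment. Give those markers their own bin, placed using the other lines.

6. Compare placements with a genetic map, since the panel alone does not fully locate a retained fragment. Allow for disagreement among maps near the tips. Question any marker placed proximal to the 4AL-13 breakpoint that matches 7AS and 7DS, because distal 4AL carries a segment from 7BS.

7. Check older single-line calls by running the original line beside an independent line broken clearly more distally, with the same controls. Repeatable presence in only the original makes the call unsafe, whether a line is rearranged or misordered. Withdraw that entry and remap it on the full series.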